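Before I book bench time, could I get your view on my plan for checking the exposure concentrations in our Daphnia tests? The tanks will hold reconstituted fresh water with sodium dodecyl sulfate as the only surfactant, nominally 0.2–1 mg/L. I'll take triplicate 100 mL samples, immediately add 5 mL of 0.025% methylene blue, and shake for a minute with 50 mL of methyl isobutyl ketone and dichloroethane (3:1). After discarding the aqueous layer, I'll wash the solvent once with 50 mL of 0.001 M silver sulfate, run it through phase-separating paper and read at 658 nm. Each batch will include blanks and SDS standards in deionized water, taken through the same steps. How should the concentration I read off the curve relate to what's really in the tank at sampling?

Methylene blue extraction was designed for anionic surfactants in fresh waters and wastewaters. It relies on a freely available surfactant forming an extractable 1:1 pair with excess dye, and on little else carrying dye into the solvent. SDS in reconstituted water fits well: it is far below micellar concentrations and too dilute to precipitate with calcium at ordinary hardness. Each sample contains about 0.07–0.35 µmol of SDS against roughly 3.5–4 µmol of dye, a tenfold excess or more.

The main difference from the deionized standards is the salt, particularly chloride, which can carry some dye into the solvent and raise the reading. Common Daphnia media contain up to roughly 4 mM chloride, but nearly all of it leaves with the aqueous layer. The amount extracted as dye pairs cannot exceed the few micromoles of dye present, and entrained droplets add only a few more. The wash supplies 100 µmol of silver, ample to remove both.

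The silver wash could conceivably strip real signal too. However, it removes chloride by forming a very insoluble salt, and has no comparable pull on micromolar dodecyl sulfate. Strongly hydrated silver and sulfate ions compete poorly with the hydrophobic dye–surfactant pair. Any modest loss also occurs in the standards and is absorbed into the calibration slope. A bias would require different losses from samples and standards, which is unlikely once the original water has been discarded.

The concentration read from the curve should therefore approximately equal the intact SDS concentration in the tank at sampling, with no correction factor, provided the standards are also 100 mL and plotted by their aqueous concentration. Relative uncertainty will be greatest near 0.2 mg/L. Immediate extraction leaves little time for degradation, so a result well below nominal most likely reflects real biodegradation or sorption in the tank. The plan can go ahead as written.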